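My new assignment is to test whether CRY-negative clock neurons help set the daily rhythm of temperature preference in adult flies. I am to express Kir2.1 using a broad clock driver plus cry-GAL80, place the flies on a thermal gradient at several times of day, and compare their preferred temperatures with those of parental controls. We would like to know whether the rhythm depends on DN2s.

The usual reasoning would credit any lost rhythm to CRY-negative cells, but it assumes that GAL80 protects all the CRY-positive ones. In adult brains, s-LNvs and DN1as keep expressing a reporter despite cry-GAL80 with one clock driver, perhaps more. If that holds for mine, I could be silencing them too, and parental controls would not reveal it.

So I need anatomy before behavior. I will put a bright, non-stochastic GFP under my driver and image around ten brains with the repressor and ten without, leaving the microscope settings alone. PER and PDF antibodies will let me count green cell bodies in each group. Nothing comes off my candidate list until I see that it lacks GFP, and that includes CRY-negative groups other than DN2s.

If anything besides DN2s stays green, even faintly, I can only tentatively link a phenotype or a projection to them. Clk9M-GAL4 with Pdf-GAL80 offers a narrower test, although it usually labels just one of the two DN2s, which would make a negative result hard to interpret. I will stain both combinations before booking the gradient.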